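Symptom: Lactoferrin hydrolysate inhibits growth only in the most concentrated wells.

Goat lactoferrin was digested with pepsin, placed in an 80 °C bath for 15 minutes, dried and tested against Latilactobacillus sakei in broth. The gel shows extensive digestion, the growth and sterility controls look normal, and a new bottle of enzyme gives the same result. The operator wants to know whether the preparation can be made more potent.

Suspect the 80 °C bath first. Stopping pepsin with heat can raise a digest's minimum inhibitory concentration (MIC) by something like twentyfold, and repeats will not expose a loss that they all share. Although lactoferricin withstands heating, a crude digest may contain little of it. Activity may rest on larger fragments or cooperating peptides, which heat might unfold or aggregate. That mechanism is unproven.

1. Prepare a fresh 5% (w/v) lactoferrin solution at pH 3.0. Add pepsin at 3% of the protein mass and incubate for four hours at 37 °C.
2. Divide the digest. Keep one half unheated and gradually stir in 1 M NaOH until the pH holds at 8.0, which inactivates pepsin.
3. Heat the other half as before, cool it, and match its final pH and salt to the first.
4. Freeze-dry both halves whole. Postpone ultrafiltration, because separated fractions can be far weaker or inactive.
5. Run SDS-PAGE to look for surviving lactoferrin, which is itself antibacterial.
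6. Measure both MICs beside a salt-matched enzyme blank and undigested lactoferrin, which may equal or beat either digest. Express concentrations as starting protein and keep one endpoint, such as at least 50% inhibition. Complete inhibition may take more.
7. Divide the heated MIC by the unheated MIC, and repeat with independent digests. Ratios of four or more point to real damage, in which case adopt the alkaline stop. A single twofold step is within assay noise.

Evidence for the size of this loss is limited, so never divide old MICs by twenty to correct them. Even an unheated digest may do little against other species, so confirm activity against the intended organisms and in the food, including any later cooking. If you switch to trypsin or chymotrypsin, use a suitable inhibitor, because both are active at pH 8.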